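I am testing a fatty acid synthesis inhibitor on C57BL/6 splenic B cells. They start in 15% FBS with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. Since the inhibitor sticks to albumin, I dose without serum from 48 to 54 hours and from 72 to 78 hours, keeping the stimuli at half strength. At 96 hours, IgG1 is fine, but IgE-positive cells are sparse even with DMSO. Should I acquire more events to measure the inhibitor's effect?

Data like yours arise when dosing interrupts the glucocorticoid supply that FBS provides. IgE switching benefits from those hormones, whereas IgG1 changes little without them. More events would only measure the depressed baseline more precisely.

Keep your stimulus concentrations, and add corticosterone during both dosing periods. It replaces the missing activity without introducing albumin.

1. Divide each mouse's cells between continuous serum and serum-free pulses containing 0, 30, 100 or 300 ng/mL corticosterone. This brackets 100 ng/mL, which works but has not been optimized. Equalize solvent and washes, and restore serum after each pulse.
2. At harvest, treat with 0.1% trypsin for one minute to clear receptor-bound IgE. Quench in cold serum, fix, permeabilize and stain both isotypes.
3. Compute IgE recovery as (steroid pulses − plain pulses)/(continuous serum − plain pulses). Take the concentration nearest one, since the highest response may overshoot.
4. Retest inhibitor against DMSO with that concentration in both.

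Keep a pair without corticosterone as well. Inhibition appearing only with steroid would suggest that your compound interferes with its contribution.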